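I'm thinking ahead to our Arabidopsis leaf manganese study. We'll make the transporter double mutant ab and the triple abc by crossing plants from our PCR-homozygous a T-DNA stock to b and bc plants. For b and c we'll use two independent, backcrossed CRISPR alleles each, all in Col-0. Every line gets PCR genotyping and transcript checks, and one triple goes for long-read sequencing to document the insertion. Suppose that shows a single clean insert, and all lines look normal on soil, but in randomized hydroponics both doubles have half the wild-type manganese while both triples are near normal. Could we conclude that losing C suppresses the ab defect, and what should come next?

The doubles and triples are meant to differ only at C, but they also inherit different stretches of chromosome from the a stock. T-DNA lines can carry additional insertions, rearrangements and untagged mutations, and PCR homozygosity at A says nothing about these.

Independent, backcrossed alleles make CRISPR off-target effects an unlikely explanation. The common Col-0 background removes accession differences, and randomization deals with position in the hydroponic system. However, every line shares the same a parent stock, so agreement between alleles does not clear that source.

Suppose the stock carries a second lesion that impairs manganese uptake. Both doubles could have inherited it while both triples lost it. If it lies near C, that loss would be systematic, because selecting homozygous c selects the surrounding chromosome from the bc parent and excludes the corresponding segment from the a stock. The doubles face no such selection. Low manganese in the doubles and normal manganese in the triples would then mimic suppression without C doing anything.

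The proposed checks would miss this. Genotyping and transcript assays examine only the intended genes, and healthy growth on soil can conceal an uptake defect where manganese is plentiful. The long reads come from a triple, precisely the plant expected to lack the lesion. A single clean insert there is compatible with both explanations, and leaves the genomes of the affected plants unexamined.

Suppression would therefore be plausible but not yet established. The next step is to change C while holding the background fixed, by editing it directly in a low-manganese ab line and comparing independent c mutants with their unedited siblings in the same hydroponics. If manganese stays low, the original recovery probably reflected inherited background, and the doubles should be sequenced to find the cause. If it recovers, loss of C is a real suppressor, and restoring A or B in that double should then show whether the defect it suppresses belongs to ab. Claim suppression of ab if that complementation restores manganese, and pursue a background lesion if it fails.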